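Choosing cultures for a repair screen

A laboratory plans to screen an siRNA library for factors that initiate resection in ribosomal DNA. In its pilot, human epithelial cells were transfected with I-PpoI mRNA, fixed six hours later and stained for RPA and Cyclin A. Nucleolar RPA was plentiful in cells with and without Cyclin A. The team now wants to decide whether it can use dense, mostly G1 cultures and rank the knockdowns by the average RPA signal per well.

Images of this kind record everything that has built up while an active nuclease sits in the cell. For roughly two hours after transfection, substantial nucleolar RPA is nearly restricted to S/G2. G1 cells start to acquire it at around four hours, so a six-hour image can show both populations as positive despite their very different beginnings.

The screen design depends on that difference. Dense cultures would mainly report the delayed G1 response. In an early assay, meanwhile, a knockdown that simply holds cells in G1 would lower the well average and pass for a resection factor. The pilot should therefore be extended before any library is used.

1. Fix cycling cultures at 0, 1, 2, 4 and 6 hours. The early samples matter most, and two hours is the best single choice.
2. Verify similar early damage in both Cyclin A classes by γH2AX, adding nuclease staining where available.
3. Score RPA within and around nucleoli, using catalytically inactive I-PpoI to define background. A nucleolar cap alone is not evidence of resection.
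4. Plot, for each class and time, the number of RPA-positive damaged cells divided by the number of damaged cells.
5. Establish that the signal falls with CtIP depletion or MRE11 inhibition and comes with RPA2 Ser4/Ser8 phosphorylation.
6. Adopt the earliest time at which both classes are damaged and S/G2 RPA exceeds background.

If the curves begin apart and later meet, screen proliferating cultures at that early time and rank knockdowns within the damaged, Cyclin A-positive population. Treat late G1 resection as a separate endpoint. It may arise because repeated cutting makes breaks persistent, although that explanation is untested and the curves cannot exclude an inherently slow G1 process. The quoted hours rest on limited work in human cells, so the extended pilot should set the final schedule.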